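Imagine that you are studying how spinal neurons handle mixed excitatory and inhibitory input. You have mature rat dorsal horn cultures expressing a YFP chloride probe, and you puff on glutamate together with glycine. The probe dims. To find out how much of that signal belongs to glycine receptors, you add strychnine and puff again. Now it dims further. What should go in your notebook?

Many of you will write "acidification," reasoning that closing a chloride channel cannot let more chloride in. But those glycine receptors were also a shunt, holding the voltage down. Close them, and glutamate depolarizes the cell much further. Fewer chloride routes are open, yet each has a stronger driving force, and total entry can grow. Subtracting one trace from the other therefore won't give you the receptors' share.

How do you tell chloride from acid? First, repeat both puffs with bath chloride cut to about 8 mM, using gluconate. Extra dimming caused by influx should go away. If it stays, suspect protons or optics. Monitor pH as well, since changing the bath can change it.

Second, go into current clamp and give strychnine, the agonist mixture, and then both. You are looking for a bigger depolarization with the blocker present. With a gramicidin patch, check that it passes the chloride reversal potential, which it may not in immature neurons.

Even then, causation is only inferred. To test it, hold the voltage fixed and see whether the enhancement disappears.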